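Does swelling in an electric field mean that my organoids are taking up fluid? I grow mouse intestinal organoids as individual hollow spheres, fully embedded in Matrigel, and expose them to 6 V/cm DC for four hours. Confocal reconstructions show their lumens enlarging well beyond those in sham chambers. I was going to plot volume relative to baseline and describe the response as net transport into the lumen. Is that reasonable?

Reading transport straight from volume is the standard approach, and it can give the wrong sign for domes joined to a monolayer. There, the field sets the surrounding cells migrating, and the domes can deflate until that movement is stalled. Your organoids are individually embedded, so there is no attached sheet to drag on them, and your reading holds. Make the plot as planned, show the shams beside it, and describe the additional enlargement as net inward fluid transport. You have no reason to add a drug to suppress migration.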